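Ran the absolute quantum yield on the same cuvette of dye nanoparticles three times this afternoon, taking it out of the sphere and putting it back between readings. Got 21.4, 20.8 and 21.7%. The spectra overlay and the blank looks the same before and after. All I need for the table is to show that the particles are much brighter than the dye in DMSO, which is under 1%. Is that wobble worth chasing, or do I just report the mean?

Just report the mean, 21.3 ± 0.5% (standard deviation, three readings), or simply 21% in the table. That much wobble is normal when you reposition a cuvette in a sphere, and the overlaid spectra and steady blank give you no reason to chase it. The particles have over twenty times the quantum yield of the dye in DMSO, so the comparison is safe.

In the footnote, give the excitation wavelength and say that these are repeat readings of one sample, since the spread reflects repeatability and the absolute uncertainty will be larger. List the DMSO value as <1%.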